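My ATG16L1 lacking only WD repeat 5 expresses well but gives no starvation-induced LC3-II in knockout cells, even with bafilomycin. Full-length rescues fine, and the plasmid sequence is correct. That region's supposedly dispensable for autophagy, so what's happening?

Most likely the broken WD domain is disabling the rest of the protein. The seven WD repeats fold together into one closed propeller, so removing one can be worse than removing them all. It can abolish LC3 lipidation and prevent FIP200 binding even though that site remains, and bafilomycin only preserves LC3-II already made. The remnant may misfold or obstruct the N-terminal half, though the mechanism is unsettled. A strong band doesn't tell you it's folded.

The quickest check is to lyse mutant and full-length cells in 1% Triton, spin at about 16,000 g for 15 minutes, and blot equal proportions of supernatant and SDS-solubilised pellet. Stain fed and starved cells too. Mutant protein in the pellet, or in clumps regardless of starvation, supports misfolding, although a soluble result doesn't exclude it.

The most informative experiment is to remove the entire WD domain, ending at around residue 300 and keeping the ATG5-binding region, coiled coil, and WIPI2 and FIP200 sites. Test it beside full-length, your deletion and empty vector, using 0, 1, 3, 6 and 12 hours in EBSS, with and without 100 nM bafilomycin for up to the last two. Even the clean truncation can lower basal turnover and delay induction by hours, so one early harvest could make it look dead. In some systems it's nearly harmless, so check the timing in yours. If it rescues, even late, repeat 5 isn't required, and the damaged propeller is causing the trouble.

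The other cause worth considering is expression level, since excess ATG16L1 can itself inhibit lipidation by splitting its partners among incomplete complexes. If the mutant is much more abundant than your full-length rescue, titrate the DNA down or make stable lines near endogenous levels. If it's soluble and matched but still inactive, check whether it pulls down FIP200 and the ATG12-ATG5 conjugate and forms puncta with WIPI2 on starvation. Keeping ATG5 while losing FIP200 or WIPI2 points to failed recruitment rather than failed assembly.

To study what the WD domain does, use surface point mutations or, allowing for possible delay, the full truncation. K490A, in mouse numbering, is an established choice that preserves canonical autophagy while blocking LC3 lipidation on single membranes. Any other single-repeat deletions in your panel are likely to fail too, and deserve the same checks.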